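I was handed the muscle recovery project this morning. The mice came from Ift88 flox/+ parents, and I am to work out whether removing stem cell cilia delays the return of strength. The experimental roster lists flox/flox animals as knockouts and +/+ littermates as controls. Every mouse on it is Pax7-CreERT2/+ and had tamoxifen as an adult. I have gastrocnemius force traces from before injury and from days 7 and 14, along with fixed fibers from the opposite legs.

I should compare the two groups just as they are listed. The flox/+ parents made me pause, because that cross yields plenty of heterozygous pups. When such pups carry Cre and get tamoxifen, their muscle stem cells lose one Ift88 copy, which can be enough to lower ciliation and impair regeneration. Counting them as controls would make the knockout look milder than it is. But every control on my roster is +/+, so there is nothing to separate or correct. Cre and tamoxifen are matched as well.

I will begin with the traces. For each mouse, I will divide tetanic force at day 7 and day 14 by its own starting force. Then I will report the control mean minus the knockout mean at each time, with a confidence interval. The knockouts' drop from baseline would not answer the question alone, since normal muscle may also still be weak.

Next I need to confirm that the deletion removed cilia. I will label the uninjured fibers for PAX7, detyrosinated tubulin and FOP, aiming for about 20 fibers from each of four or more mice per genotype. FOP marks a base that stays even when the cilium is gone, so a PAX7-positive cell only counts as ciliated if I see a tubulin-stained shaft. My categories will be no cilium, one under 1 µm, and a longer one. Each mouse will contribute one set of percentages.

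Finally, I will work out what a repeat would take. The usual n ≈ 16(SD/difference)² gives the number per group for 80% power at the 5% level, and I can take both inputs from this cohort. With two flox/+ parents and a single Cre allele between them, an eighth of the pups will fall into each group, so I would request about 8n pups. The comparison itself can start today.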